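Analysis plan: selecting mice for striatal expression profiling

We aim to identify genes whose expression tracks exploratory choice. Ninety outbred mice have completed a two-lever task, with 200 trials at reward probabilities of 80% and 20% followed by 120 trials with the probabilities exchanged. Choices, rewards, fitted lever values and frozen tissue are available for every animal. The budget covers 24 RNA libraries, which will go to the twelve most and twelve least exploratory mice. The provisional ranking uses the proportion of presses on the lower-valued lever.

With only two levers and 200 trials spent favouring one, most lower-valued presses after the exchange will fall on the practised lever. Habit can outlast value relearning by dozens of trials, so the provisional ranking could spend our libraries on differences in habit. Using only late trials, or separate learning rates for gains and losses, would leave this problem intact. We will therefore complete these steps before selecting tissue.

1. We will define each mouse's old lever from its first-phase choices and extract the values, Q, preceding every press.

2. After the exchange, we will calculate the proportion of old presses when Q(old) < Q(new), and of new presses when Q(new) < Q(old), reporting both denominators. The former mixes habit with exploration. The latter opposes habit, but is sparse and may reflect fast relearning.

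3. We will calculate the lower-value rate on the first-phase plateau, where habit and value agree. A generally random mouse should score high in both phases. An excess limited to the old lever after the exchange, especially in unrewarded runs, suggests habit or slow relearning.

4. We will fit all 320 trials with a trace for each lever, starting at zero and updated as H ← H + η(c − H), where c is 1 if pressed and 0 otherwise. Choice will follow P(old) = logistic(βΔQ + κΔH), with differences taken as old minus new. Low β indicates randomness and high κ indicates habit. We will estimate η, because one-trial stickiness misses slow habits, and cross-validate hierarchical models in which β, κ or learning rates vary between animals.

5. Because this procedure is not a validated correction, we will run all of it on simulated cohorts following our schedule, differing first only in habit and then only in randomness.

If the simulations separate these causes and recover individual rankings, we will select on β, checked against the plateau rate. Otherwise, we will describe any genes as associated with lower-value choice rate and present both interpretations.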